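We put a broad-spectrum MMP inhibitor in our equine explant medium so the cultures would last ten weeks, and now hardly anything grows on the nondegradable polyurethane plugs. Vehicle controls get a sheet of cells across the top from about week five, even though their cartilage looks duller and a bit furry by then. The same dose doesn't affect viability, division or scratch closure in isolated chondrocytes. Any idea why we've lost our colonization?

The inhibitor has probably locked the cells inside the cartilage. In long cultures, chondrocytes appear to escape mainly where the articular surface erodes, and the dull, furry surface of your controls is likely the same breakdown that releases them around week five. Their colonization may therefore be a culture artifact. Isolated cells have already been freed, so normal division and scratch closure don't test the blocked step.

This doesn't hold in every model, so look at your existing explants first. In vertical sections, grade surface erosion blind from 0 (smooth) to 3 (lost), against fresh cartilage, and count plug cells in the same section. Counts that rise with erosion, with smooth, bare treated cartilage, support failed release.

A less likely explanation is that cells emerge but can't cross onto the plug. Cells collecting at the junction call for a tighter fit or a fibronectin coating at 10 to 20 µg/mL.

For the next run, I'd do the following.

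1. Compare vehicle, continuous inhibitor, inhibitor withdrawn at week three, and inhibitor started once outgrowth appears. Use three or four explants per group from each of three horses if possible. The late start is my pick for balancing colonization and preservation, but it probably costs some surface, so score erosion in every group.

2. Add a continuous inhibitor group with only the defect wall predigested. Start with about 0.1% collagenase for 10 to 15 minutes, wash thoroughly and check edge viability. Restored colonization would strongly support a matrix barrier.

3. Seed isolated chondrocytes onto spare plugs with and without inhibitor. Equal coverage after a week rules out a problem with attachment or growth on polyurethane.

4. Save spent medium for hydroxyproline and GAG assays. Collagen release may rise around the time of outgrowth in controls, though thin surface loss can escape detection. GAG loss may continue in both groups, since many MMP inhibitors block aggrecanases less effectively.

If you still have treated cultures, wash the inhibitor out of half now, allowing several weeks for a response. Should continuous protection prove essential, try threefold and tenfold lower doses, or preseed the plugs.

You may not need the inhibitor at all if surface erosion is acceptable and the controls remain viable and hold their plugs at ten weeks. Do section those plugs, though, because a surface sheet can be fibrous overgrowth with empty pores underneath.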